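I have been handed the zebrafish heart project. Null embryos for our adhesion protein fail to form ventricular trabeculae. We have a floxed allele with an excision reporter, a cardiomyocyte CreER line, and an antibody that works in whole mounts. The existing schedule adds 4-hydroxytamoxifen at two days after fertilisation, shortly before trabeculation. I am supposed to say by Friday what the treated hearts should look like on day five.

Cutting out a gene leaves its existing protein in place, and the cutting itself can be slow and patchy. These hearts could therefore trabeculate normally on leftover protein, so I cannot forecast from the dosing time. I will fix embryos before, during and after trabeculation begins, score the deleted fraction, and calculate staining as (deleted − background) / (same-stage control − background). I will predict the null defect only if most cardiomyocytes lose the protein beforehand. Otherwise I will try dosing earlier, since a normal heart would leave the requirement untested.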